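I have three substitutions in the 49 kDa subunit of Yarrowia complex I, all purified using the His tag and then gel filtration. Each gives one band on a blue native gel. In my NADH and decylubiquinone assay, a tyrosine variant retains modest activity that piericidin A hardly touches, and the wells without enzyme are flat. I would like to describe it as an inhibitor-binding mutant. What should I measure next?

First find out whether that activity belongs to complex I. Yarrowia's other NADH dehydrogenase, NDH2, sometimes survives this purification and is unaffected by piericidin. A dead variant carrying it would give exactly your result, and neither your gel nor your blank excludes that.

1. Reassay every preparation, including wild type, with 200 µM deamino-NADH, a donor NDH2 essentially cannot use. Use 0.5 µg/mL enzyme and 200 µM decylubiquinone at 32 °C, with and without 1 µM piericidin. Keep matching NADH wells.
2. Fit A340 minus A380, converting with 4.81 mM⁻¹ cm⁻¹ and your actual path length.
3. Take inhibited wild type with deamino-NADH as the baseline. If your variant matches it with and without inhibitor, report no detectable activity, and do not scale that rate by complex I content.
4. If its inhibited deamino-NADH rate clearly exceeds baseline, confirm resistance with a piericidin titration.
5. Look near 60 kDa on SDS-PAGE and identify any extra band by mass spectrometry.

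Should the variant prove inactive, obtain spectroscopic or structural evidence before calling the tyrosine catalytic, since cluster N2 could be damaged.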